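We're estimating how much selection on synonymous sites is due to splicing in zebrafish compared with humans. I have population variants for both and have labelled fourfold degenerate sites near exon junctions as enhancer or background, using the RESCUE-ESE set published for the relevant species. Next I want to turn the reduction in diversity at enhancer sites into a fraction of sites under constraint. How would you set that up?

Settle the labels first, because your estimate inherits their errors. The zebrafish set is mostly high in C and low in A, and leans towards amino acids that are depleted near junctions. Real enhancers may thus sit in your background class, shrinking the contrast in fish.

Compare the base content of shared and species-specific hexamers with coding DNA and verified enhancers. Next, in half-exons, fit amino acid frequencies against distance over codons 2 to 34, dividing the sixfold amino acids into their two codon blocks. Calculate each group's z-score across all hexamer frames, relative to random sets drawn at genomic codon frequencies. The Spearman correlation between scores and slopes should be negative.

Expect similar slopes in both species but a positive correlation for the fish set. In that case, relabel both genomes twice, with the shared and the human hexamers, after checking them the same way. Analyse fish-only motifs separately, since their function remains unsettled.

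Only then calculate 1 − (enhancer diversity / background diversity), matching sites for mutational context. Claim a species difference only if both labellings support it.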